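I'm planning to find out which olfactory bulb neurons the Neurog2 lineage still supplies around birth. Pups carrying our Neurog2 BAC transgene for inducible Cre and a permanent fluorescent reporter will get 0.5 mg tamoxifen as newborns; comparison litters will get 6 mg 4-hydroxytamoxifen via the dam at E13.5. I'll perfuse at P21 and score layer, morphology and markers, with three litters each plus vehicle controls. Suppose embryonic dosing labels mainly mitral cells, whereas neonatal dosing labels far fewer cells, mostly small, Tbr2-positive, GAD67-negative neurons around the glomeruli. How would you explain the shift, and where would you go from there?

I first ask what a tamoxifen pulse marks here. Inducible fate mapping is simplest with a driver expressed steadily in a defined population, whereas Neurog2 is expressed briefly, largely in precursors close to their last division. Each pulse should therefore capture mostly a cohort of neurons being made around that time, which suits your question.

The method also relies on Cre following the endogenous gene, and a BAC transgene could be active elsewhere, including neighbouring GABAergic progenitors. But those produce the great majority of new bulb neurons around birth, so even modest leakage should give me many labelled granule cells and GAD67-positive periglomerular cells. You instead have a sparse, mostly Tbr2-positive population. GAD67 negativity alone would be weak evidence, but Tbr2 positively supports the glutamatergic identity expected of this lineage. Misexpression is an unlikely explanation, and the vehicle controls cover recombination without drug.

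I also notice that maternal 4-hydroxytamoxifen and neonatal tamoxifen are not equivalent pulses, since pups must activate and clear the drug with an immature liver. That could alter efficiency and lengthen the labelling window, so I wouldn't treat the fall in cell number as a measured fall in production. It wouldn't plausibly exchange mitral cells for another cell type in another layer.

My reading is that the Neurog2 lineage produces glutamatergic bulb neurons in sequence. It supplies mainly mitral cells around E13.5, and by birth, when mitral production has ended, it supplies a probably smaller population of juxtaglomerular neurons, likely including external tufted or short-axon-like cells.

I would next pair tamoxifen with EdU at late embryonic and neonatal times, to distinguish neurons born after birth from slightly older cells still carrying Cre. I'd confirm transmitter identity with vGluT1 and vGluT2 probes, add a pulse around E16.5 to catch the expected tufted-cell stage, and use short chases to locate the precursors in the bulb, rostral migratory stream or dorsal subventricular zone.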